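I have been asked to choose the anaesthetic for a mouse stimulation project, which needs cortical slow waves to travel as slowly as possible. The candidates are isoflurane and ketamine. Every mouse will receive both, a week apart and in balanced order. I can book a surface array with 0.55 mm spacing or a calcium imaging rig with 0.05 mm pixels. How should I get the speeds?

Most people would worry about variation between mice, but each animal will be its own control.

What bothers me more is ranking two conditions on a calculated number when they may differ in something else that enters the calculation. Whichever has more of that ingredient gets undeserved credit. Protein trees have a similar problem: slowly changing sequences can score as close relatives, probably because the faster ones attract each other and leave them together.

My extra ingredient is wave shape. Speed is the inverse of the arrival-time gradient's magnitude, and wide spacing probably averages gradients that point different ways, shrinking the result. I couldn't have deduced which drug suffers, but isoflurane waves are the less planar in fine imaging, on limited evidence. The array could make them seem faster, and I might reject the very drug we need.

Using one array throughout won't protect me, because coarse sampling inflates speeds unequally and can reverse their order. Nor will high planarity, since the same sampling hides the bends.

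I'll image both drugs at the project's doses, filter at 0.1–5 Hz, and take transitions at Hilbert-phase crossings of −π/2. Then I'll downsample in steps to 0.55 mm, rerunning detection and plotting speed and planarity. I'll recommend a drug only if its advantage holds toward finer spacing, and report any crossing as scale-dependent.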